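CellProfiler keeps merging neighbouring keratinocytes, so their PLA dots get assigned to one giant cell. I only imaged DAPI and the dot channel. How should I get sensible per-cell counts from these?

Build the cells from their nuclei. Segment DAPI with IdentifyPrimaryObjects, declumping by shape, then run IdentifySecondaryObjects with Distance-N, expanding by a typical nucleus-to-edge distance (try 10 µm, converted to pixels). Regions stop where they meet, so neighbours stay separate. Assign dots with RelateObjects, exclude cells touching the image border, and check a few overlays.

If the nuclei themselves merge, reduce the declumping smoothing and minimum distance between maxima, or use StarDist or Cellpose.

These boundaries are approximate, so keep settings constant across conditions. For confluent sheets or very uneven cell sizes, total dots divided by nuclei per field gives a more dependable average. Next time, add phalloidin or an E-cadherin stain for real outlines.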